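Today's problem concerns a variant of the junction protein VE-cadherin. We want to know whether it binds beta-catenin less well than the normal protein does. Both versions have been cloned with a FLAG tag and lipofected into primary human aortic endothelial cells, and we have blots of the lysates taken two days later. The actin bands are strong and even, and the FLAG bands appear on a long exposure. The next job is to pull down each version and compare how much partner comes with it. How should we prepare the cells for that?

The amount of protein these cells make from a plasmid appears to depend on their reaction to the DNA as well as on its delivery. Cytosolic DNA activates cGAS–STING and the kinases TBK1 and IKKε, and the resulting interferon response probably suppresses the transgene. With so little tagged protein, a missing partner band tells you nothing about binding. Extra DNA helps unreliably, so we briefly block those kinases with MRT67307, which should give four to five times more protein.

Work in fully supplemented medium, and scale up from these amounts for one well of a 24-well plate. Seed about 40,000 cells to reach 80–90% confluence the next day. Allow just 2.5 µg DNA per million cells, which is 100 ng. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM, combine that with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait ten minutes. Bring the culture to 5 µM MRT67307 and immediately add the complexes.

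Rinse after four hours, or earlier if the cells look stressed, because complexes left overnight can kill them even with the drug present. Now comes the step to underline: the fresh medium must also contain 5 µM MRT67307. Pretreatment alone fails, and so does treating for only those four hours. At about 24 hours, wash the drug away, and lyse at about 48 hours. Expression lasts through that drug-free day.

Before the pull-down, blot against a transfection without inhibitor and count tag-positive cells, since a stronger band does not reveal how many cells express. With a new donor, try zero to 5 µM at 100 and 200 ng, and keep the lowest doses that give enough protein in healthy cells. Give the empty vector identical DNA and drug exposure. Finally, check that the normal protein reaches junctions and responds to a familiar stimulus, because recovery from the drug has only been inferred. Then you can compare binding.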